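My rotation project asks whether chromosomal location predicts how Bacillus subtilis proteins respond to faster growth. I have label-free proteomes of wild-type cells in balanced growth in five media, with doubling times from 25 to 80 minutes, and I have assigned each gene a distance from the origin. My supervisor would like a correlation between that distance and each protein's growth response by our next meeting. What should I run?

Run the correlation on slopes combined across studies. With only your five media, many slopes could point the wrong way, and a real origin-to-terminus gradient could look absent or backward.

First, find all other wild-type, steady-state B. subtilis datasets in which the fastest culture grows at least twice as fast as the slowest. Put them on one genome annotation as copy fractions, keeping genes seen in at least half of a dataset's conditions.

Next, obtain a slope k and standard error SE for ln(fraction) versus μ = ln(2)/doubling time, one dataset at a time and in the same time units. Merge the slopes as Σ(k/SE²)/Σ(1/SE²) for genes that most datasets share, checking that a lucky fit has not captured the weight. Correlate the merged values with distance.

Finally, repeat everything on roughly 100 random selections of conditions at each of several sizes. Bring that curve to the meeting, along with the individual trends and their gene-by-gene sign agreement. If the correlation keeps gaining strength up to the full collection, present it as a probable underestimate.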